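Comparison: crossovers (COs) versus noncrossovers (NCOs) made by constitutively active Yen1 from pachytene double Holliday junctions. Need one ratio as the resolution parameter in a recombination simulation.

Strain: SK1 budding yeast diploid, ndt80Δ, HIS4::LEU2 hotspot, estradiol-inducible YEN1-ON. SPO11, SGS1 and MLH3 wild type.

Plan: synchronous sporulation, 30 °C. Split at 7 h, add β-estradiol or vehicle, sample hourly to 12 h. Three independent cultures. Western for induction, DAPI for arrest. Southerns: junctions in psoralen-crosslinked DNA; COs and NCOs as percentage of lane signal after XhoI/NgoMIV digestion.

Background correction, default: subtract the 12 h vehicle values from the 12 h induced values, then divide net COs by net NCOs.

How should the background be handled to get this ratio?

Some correction is clearly needed. In ndt80Δ cells, double Holliday junctions accumulate largely unresolved, while Sgs1-dependent NCOs form without Ndt80. Raw induced values would therefore credit Yen1 with NCOs it never made. Splitting each culture accounts for products present at 7 h, and DAPI would reveal substantial escape from arrest, which would bring in MutLγ and other resolvases.

The subtraction also assumes, however, that background accumulates equally in both arms after the split. That would be reasonable if the cells held only a fixed pool of junctions. But Spo11 is functional, and break formation can continue during ndt80Δ arrest. Yen1-ON could cut young intermediates that would have become NCOs in the vehicle arm, so the subtraction would remove too many NCOs while counting COs from the wrong substrate.

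There is also a risk in the opposite direction. Synapsis suppresses new breaks, and crossover intermediates with their associated ZMM proteins help sustain synapsis. Cutting those junctions while cells remain in prophase could destabilise the synaptonemal complex and revive Spo11 activity specifically in the induced arm. Ordinary Sgs1-dependent repair would then add NCOs that the vehicle never contains, and five hours is ample for this.

The error could be large. As an illustration, if resolution gave COs and NCOs at 3% of lane signal each, another 2% of NCOs from new breaks would turn a ratio of 1 into 0.6. The Western and DAPI would look normal, and all three cultures could agree. Earlier samples would reduce the problem, but induction, resolution and fresh repair probably overlap. Nor would junction loss identify the source of the products while the pool can be replenished.

No arithmetic on these two arms reliably isolates the parameter, so I would ask for new breaks to be stopped first. Add a conditional shut-off, such as an auxin degron on the Spo11 partner Rec104, trigger it at 7 h, and allow existing breaks to finish repair before splitting into estradiol and vehicle. Confirm on the Southerns that breaks disappear and stay absent in both arms, with junctions and NCOs stable in vehicle. Then subtract time-matched vehicle values once junction loss levels off, and use that ratio of net COs to net NCOs in the simulation.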